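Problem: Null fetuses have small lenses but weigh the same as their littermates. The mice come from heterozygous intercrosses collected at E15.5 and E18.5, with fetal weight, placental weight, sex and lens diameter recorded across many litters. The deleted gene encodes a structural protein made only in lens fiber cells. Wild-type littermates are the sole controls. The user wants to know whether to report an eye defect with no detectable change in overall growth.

Equal weights among siblings can mislead when a gene acts in the mother, uterus or placenta, for instance by controlling hormone exposure. Wild types in those litters may be affected too, and separate wild-type matings are needed to reveal it. This protein, however, is structural and confined to the lens. It has no plausible way to alter the shared pregnancy, so littermates are the right controls and no additional cross is needed.

Proceed with the standard analysis. Confirm that lenses were measured blind to genotype and in a consistent plane. At each age, model lens diameter, fetal weight and placental weight against genotype, sex and litter size, with litter as a random effect. Report null minus wild type and heterozygote minus wild type, each with its confidence interval. Plot lens diameter against body weight to confirm that the lenses are small for the size of the fetus.

If the lens difference holds and the weight intervals exclude a meaningful change, report the result as proposed. If those intervals are wide, collect more intercross litters.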